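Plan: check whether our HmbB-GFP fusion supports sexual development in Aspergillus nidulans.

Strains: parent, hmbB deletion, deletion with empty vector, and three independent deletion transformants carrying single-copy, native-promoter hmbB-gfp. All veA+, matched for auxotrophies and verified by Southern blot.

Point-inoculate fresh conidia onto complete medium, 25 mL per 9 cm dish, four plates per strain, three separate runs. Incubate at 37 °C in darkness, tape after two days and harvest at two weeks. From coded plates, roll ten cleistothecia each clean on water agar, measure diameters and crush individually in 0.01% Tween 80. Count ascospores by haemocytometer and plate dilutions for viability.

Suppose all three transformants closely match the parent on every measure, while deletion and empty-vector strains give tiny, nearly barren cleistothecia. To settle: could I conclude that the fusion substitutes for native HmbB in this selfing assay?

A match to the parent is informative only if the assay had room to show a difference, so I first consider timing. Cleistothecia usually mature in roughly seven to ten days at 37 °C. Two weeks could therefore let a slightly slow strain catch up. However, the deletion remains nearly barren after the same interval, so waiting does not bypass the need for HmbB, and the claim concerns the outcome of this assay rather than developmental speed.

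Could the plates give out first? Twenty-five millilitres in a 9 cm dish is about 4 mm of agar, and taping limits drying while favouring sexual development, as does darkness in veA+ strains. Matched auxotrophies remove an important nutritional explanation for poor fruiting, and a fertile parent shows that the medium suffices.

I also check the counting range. A healthy cleistothecium holds roughly a hundred thousand to a million ascospores. In 100 microlitres, that gives about 100 to 1,000 per large haemocytometer square, easily diluted for counting and distinguished from nearly none.

Could taping or agar depth exaggerate the deletion's defect? A mutant can respond to aeration differently from its parent, which would matter if you were claiming sterility under all conditions. Your claim is confined to this assay, where the parent fruits normally and the empty-vector strain stays nearly barren on identical plates. Rescue in three independent, single-copy, native-promoter transformants therefore points to the fusion, with insertion effects and gross overexpression unlikely.

I would go ahead as planned and, given those results, conclude that the fusion substitutes for native HmbB in this selfing assay.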